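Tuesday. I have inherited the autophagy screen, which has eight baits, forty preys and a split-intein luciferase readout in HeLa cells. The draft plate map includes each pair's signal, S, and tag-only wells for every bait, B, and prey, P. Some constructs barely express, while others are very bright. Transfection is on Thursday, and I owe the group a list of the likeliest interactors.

My instinct is to divide by B × P. But why should background keep pace with that product? If it lags well behind, I'll bury my bright binders, reward dim junk and barely beat the raw ranking.

So the map needs changing. I'll add about eighty pairings with unrelated proteins, from my lowest B × P to my highest. Those alone will set the intercept α and slope β of log S against log(B × P). Then I'll rank candidates by their excess over that line: log S − α − β·log(B × P).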